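When rivals divide something limited, a poor showing may reveal only the terms of the contest.

Programs that infer immune cell numbers from tumour gene activity apportion one signal between similar cell types. A handful of extreme genes can award too much to one, making the types appear to exclude each other.

At the bench, a flood of random DNA can draw a protein off its labelled target, possibly through abundance alone, so that a choosy protein looks indiscriminate. One contest is arithmetic and the other chemical, but both invite false biological conclusions.

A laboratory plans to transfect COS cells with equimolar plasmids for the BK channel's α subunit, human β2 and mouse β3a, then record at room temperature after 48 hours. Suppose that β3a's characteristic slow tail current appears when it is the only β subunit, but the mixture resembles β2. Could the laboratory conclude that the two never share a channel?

These subunits also divide something finite, the sites on α, and the loser could fade like the shortchanged cell type. As with the DNA, the chosen doses may decide the picture. Mere scarcity would then be reported as incompatibility.

In frog oocytes, equal doses of this pair look like β2 for unknown reasons, yet evidence at higher β3a doses favours mixing. COS cells need their own calibration. Fix α and β2, raise β3a through a 4- to 24-fold excess, and see whether the tail returns. Fit one factor translating all supplied ratios into effective ones, and only then test mixed against segregated assembly.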